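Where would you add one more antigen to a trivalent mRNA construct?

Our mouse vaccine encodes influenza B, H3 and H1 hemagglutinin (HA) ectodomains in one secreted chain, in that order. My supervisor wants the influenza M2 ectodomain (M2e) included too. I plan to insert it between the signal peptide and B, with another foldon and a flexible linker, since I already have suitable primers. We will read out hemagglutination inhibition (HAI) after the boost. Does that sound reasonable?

Order new primers and make your lead candidate signal peptide, B, H3, H1, M2e. B HA does best at the front. Putting a domain ahead of it can cost you B titers, and H3 can suffer too, although its own junctions are untouched. A foldon and a generous spacer will not reliably protect them.

The additional foldon itself is fine. Put it between H1 and M2e, flank it with glycine-rich linkers, and default to a long one, such as 37 residues, after it. Linker length matters less than order.

The evidence covers just one B/Victoria strain in mice and does not establish how M2e behaves, so include your original design as a comparator if you can. Check for full-length secreted protein, then immunize alongside your existing trivalent vaccine. Measure M2e-binding antibodies and HAI for all three strains. Express each HAI comparison as 2^d with a confidence interval, where d is the new construct's mean log2 titer minus the trivalent's. If both placements cost potency, co-formulate the M2e antigen as a second mRNA.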